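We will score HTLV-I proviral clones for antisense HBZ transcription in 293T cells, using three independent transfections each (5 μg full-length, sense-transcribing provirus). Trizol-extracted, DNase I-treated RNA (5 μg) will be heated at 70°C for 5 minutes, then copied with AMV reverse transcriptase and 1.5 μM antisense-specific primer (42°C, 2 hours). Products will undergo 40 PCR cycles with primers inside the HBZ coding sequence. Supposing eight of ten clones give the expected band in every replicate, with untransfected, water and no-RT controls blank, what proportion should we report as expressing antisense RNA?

Let's trace what could make that band. The HBZ coding sequence overlaps the sense genomic transcript, and PCR cannot tell which strand its cDNA came from. All our strand specificity therefore rests on reverse transcription starting only from the added primer.

At 42°C, however, AMV reverse transcriptase can also extend RNA hairpins, small cellular RNAs and DNA fragments left by DNase. Heating to 70°C doesn't prevent these from annealing again. We have 5 μg of RNA, plentiful sense transcript and 40 cycles, so a few dozen stray cDNA copies could suffice. That is likely here, and it would recur in every replicate.

Our controls would stay blank regardless. The no-RT control excludes plasmid carryover, while water and untransfected cells contain no viral sense RNA.

So we shouldn't report 80%, or any proportion yet. Eight clones give an RT-dependent product of unknown strand, though some may well express HBZ. We should run reverse transcription with enzyme but no primer, where bands are likely to appear. Then we rescore using a 5′-tagged RT primer, a hotter reaction with a thermostable enzyme, removal of leftover primer, and PCR with the tag and one viral primer, confirming that sense-only RNA stays negative.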